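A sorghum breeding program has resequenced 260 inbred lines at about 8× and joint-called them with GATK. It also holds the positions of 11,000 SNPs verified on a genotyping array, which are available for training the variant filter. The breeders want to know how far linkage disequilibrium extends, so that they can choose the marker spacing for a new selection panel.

An array marker is verified by probe hybridization, whereas its sequencing annotations arise from read alignment. A real SNP beside a repeat can therefore have the annotations of an artifact.

Suppose a fraction b of markers is poorly called. Variant quality score recalibration (VQSR) learns their profile as acceptable. At sensitivity s, it can also reject only 1 − s of truth sites. Whenever b exceeds 1 − s, the cutoff must admit poor markers, along with every artifact scoring as well. At s = 0.999, anything above one poor marker per thousand suffices. False SNPs generally correlate weakly with their neighbors, so linkage disequilibrium appears too short and the panel becomes needlessly dense.

The remedy is to shrink b. Extract the markers from the raw calls and discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Recalibrate the whole raw callset with the survivors as both training and truth.

Empirical support is limited, so before fixing the spacing, compare your decay curve with one from stringently filtered, deeply sequenced lines.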